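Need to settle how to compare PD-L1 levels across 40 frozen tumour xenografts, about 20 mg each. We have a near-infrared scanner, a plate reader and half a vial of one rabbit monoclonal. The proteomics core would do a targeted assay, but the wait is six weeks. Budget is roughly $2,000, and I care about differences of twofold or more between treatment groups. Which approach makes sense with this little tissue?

I'd use quantitative near-infrared westerns. Each 20 mg piece should yield roughly 1 mg of protein or more, so tissue is not limiting, and twofold differences are within reach. First check your antibody's species reactivity, since the tumour cells contribute human PD-L1 and the stroma contributes mouse.

Homogenise each piece in about 300 µL of cold RIPA with protease inhibitors, clear, measure by BCA and freeze in aliquots. Run a pilot with 5 to 40 µg of pooled lysate to find the linear range. Include cells treated with interferon gamma as a positive control and, ideally, a knockout lysate.

Then load about 20 to 30 µg per lane across four 15-well gels, with treatment groups mixed and the same pooled reference on each. Normalise to a total protein stain, then to that reference, and compare groups on log-transformed values. Repeat the set if antibody allows. At 1:1,000 in 5 mL, the pilot and duplicate blots need about 45 µL, so check what is left in the vial. Consumables should cost a few hundred dollars.

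Glycosylated PD-L1 runs as a broad band at about 45 to 55 kDa, so quantify the whole smear. If it is too diffuse, PNGase F collapses it to about 33 kDa.

If the pilot is weak or antibody is short, buy a human PD-L1 sandwich ELISA validated for lysates. Two plates, typically $1,000 to $1,500 together, cover duplicates plus dilution and spike recovery checks. I'd only wait for the core if both fail or you need human and mouse PD-L1 measured separately, so keep a spare aliquot of each lysate.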